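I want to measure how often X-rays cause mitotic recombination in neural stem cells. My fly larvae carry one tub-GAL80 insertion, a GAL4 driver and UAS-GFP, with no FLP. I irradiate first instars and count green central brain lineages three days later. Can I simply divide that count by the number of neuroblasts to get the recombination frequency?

That would overestimate it. Neuroblasts in this region can keep tub-GAL80 yet switch it off through later divisions, so green lineages also arise with no genetic change. Put a GAL4-independent marker close to GAL80 on the same arm, and accept only lineages that lose it as candidate recombinants, remembering that deletions can remove both. Score sham-treated siblings identically, matching age, food and temperature and including lobes without clones. Then compare marker-loss frequencies. Subtracting the sham GFP count alone assumes that irradiation leaves silencing unchanged, which you can check by counting green lineages that retain the marker.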